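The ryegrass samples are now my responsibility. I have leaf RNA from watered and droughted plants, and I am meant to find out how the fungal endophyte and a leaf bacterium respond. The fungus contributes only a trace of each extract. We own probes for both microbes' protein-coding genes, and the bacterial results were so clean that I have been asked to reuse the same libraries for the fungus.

I should build new poly(A)-selected libraries for fungal capture and keep the total RNA ones for the bacterium. Even 90% coding reads in bacteria cannot assure me that baits will exclude fungal rRNA, which can pile up as multimappers. Reuse might leave 20-30% of mapped fungal reads countable, probably the lower figure with so little fungus, whereas selection should give about half. Since reports are inconsistent, I will try my sparsest sample both ways, map all three genomes together with multimappers included, and compare coding and rRNA fractions before committing.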